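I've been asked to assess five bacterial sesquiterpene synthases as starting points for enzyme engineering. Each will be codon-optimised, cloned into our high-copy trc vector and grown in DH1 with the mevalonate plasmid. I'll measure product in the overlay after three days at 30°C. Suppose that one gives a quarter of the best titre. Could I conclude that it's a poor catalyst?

I'd be reading a property of the last enzyme from the output of an entire pathway. When the last enzyme is scarce, output reflects its amount as well as its quality. Any substrate it fails to clear may also slow the earlier steps.

In my strains, that substrate is FPP, which inhibits mevalonate kinase. A capable synthase that accumulates poorly would give a low titre, probably lowered further by feedback. I might reject a good catalyst, so the conclusion wouldn't follow.

I can't assume that optimised codons and a high-copy trc vector provide enough enzyme. I'll put each synthase under T7 on a ColE1-type plasmid in DH1(DE3), keeping the pathway moderate under lacUV5 on p15A. Each gets a trc control in the same host. Some bacterial synthases give about triple the titre this way, but the evidence is narrow and gains vary.

I'll measure soluble synthase and FPP too. If enzyme and titre rise while FPP falls, expression was limiting. If FPP stays high, I'll examine folding before blaming slow catalysis.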